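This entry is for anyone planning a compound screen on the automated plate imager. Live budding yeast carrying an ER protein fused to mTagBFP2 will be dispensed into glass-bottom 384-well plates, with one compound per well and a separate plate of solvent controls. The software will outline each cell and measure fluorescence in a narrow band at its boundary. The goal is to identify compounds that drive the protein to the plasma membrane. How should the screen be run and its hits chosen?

The usual first move is to rank wells by boundary signal against the solvent plate and call the highest ones hits. With this strain, that can select compounds that do nothing. Many mTagBFP2 organelle fusions can show a plasma membrane ring in live budding yeast, appearing in one experiment and not the next. The software will measure that ring as readily as real movement. It probably comes from the tag, though blue background is a possibility.

1. **Make a GFP version before committing the library.** Keep the promoter, linker, terminus and copy number, so that a difference between strains isn't due to those features. This strain decides whether a hit stands.
2. **Pilot both strains in your screening medium.** The ring is known in mid-log cells in synthetic glucose at 30 °C, and other media or stressed cells need checking first.
3. **Put solvent wells and the untagged parent on every plate.** You need the parent imaged in a run where the ring appears, and you can't predict which run that will be. Give it the same treatment, medium, well coating and blue settings. A ring in these wells points to background, while clean wells still leave a construct artifact possible.
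4. **Retest candidates with both fusions side by side.** Include compound and solvent for each strain, along with compound-treated parent wells, and repeat on several separate days. Extra wells in one run cannot reveal variation between experiments.
5. **Report the fraction of ringed cells for each day.** Pooling hides an intermittent ring, and one clean run cannot clear the construct. Inspect the images as well, because normal cortical ER lies close to the boundary.
6. **Sort the candidates.** Mark rings shared by the parent as background and rings seen only with mTagBFP2 as probable tag artifacts. Advance a compound only if it also raises surface GFP above the solvent control on the separate days.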